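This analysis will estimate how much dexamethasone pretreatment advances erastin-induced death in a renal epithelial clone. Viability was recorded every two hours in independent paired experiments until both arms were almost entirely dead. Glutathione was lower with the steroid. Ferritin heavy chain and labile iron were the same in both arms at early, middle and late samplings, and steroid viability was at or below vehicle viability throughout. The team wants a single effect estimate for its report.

A single timing estimate misleads when a steroid first sensitizes cells and later protects them, as can happen when ferritin induction and falling labile iron counter the loss of glutathione. In this clone, neither iron measure responds to the steroid, and the curves keep their order through nearly complete death. We will therefore use the standard comparison of time to half-maximal death.

For each experiment, we will fit a sigmoid death curve to each arm and extract the time at which death is halfway between baseline and plateau. The effect will be the vehicle time minus the dexamethasone time, so that positive values mean earlier death with the steroid. We will report the mean paired difference in hours, its 95% confidence interval and a paired t test.

Technical wells will be averaged first, leaving the independent experiment as the unit of analysis. We will inspect residuals for poor fit and display the curves beside the estimate. An interval wholly above zero will be reported as accelerated death in this clone under these conditions.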